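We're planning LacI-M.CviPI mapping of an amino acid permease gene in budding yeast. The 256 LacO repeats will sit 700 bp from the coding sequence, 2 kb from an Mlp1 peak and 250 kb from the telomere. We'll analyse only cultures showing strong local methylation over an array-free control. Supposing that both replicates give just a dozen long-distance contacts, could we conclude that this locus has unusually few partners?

Most people would first suspect a feeble enzyme, but your requirement for strong local methylation excludes that.

What it leaves open is the reach of a probe placed so near a tethering point. However active it is, a probe on a short rope can mark the DNA beside it while seldom meeting anything farther afield. Repeating the experiment just repeats the restriction.

Your Mlp1 peak indicates attachment to a nuclear pore, leaving about 2 kb of rope. The count is therefore likely to run low, and you could credit the locus with a selectiveness that comes from your insertion.

A dozen is ordinary for that position, so it wouldn't support your conclusion. Arrays within about 3 kb of a pore site see several-fold to over tenfold fewer distant contacts than arrays 6–9 kb away, probably owing to reduced motion. Make a second strain with the array 7–9 kb from the nearest peak, looking in both directions, and keep induction and calling thresholds unchanged. If placement is responsible, the list should grow substantially, perhaps with your original dozen near the top. Report both counts with their distances, and describe the locus as having few partners only if the outer viewpoint also finds few.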